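Users should remember that a function with two supports may survive the loss of either.

The adhesion protein vinculin has two internal latches. A commonly used "activated" mutant loosens only one, and stays too tightly shut to gather its partner talin into droplets. That latch seems unimportant until the other is released too.

Likewise, many lamins stay at the edge of the nucleus both by assembling into a network and through a fatty membrane tether. Damage assembly, and the tether can preserve a normal-looking image. Neither readout reveals which support is working.

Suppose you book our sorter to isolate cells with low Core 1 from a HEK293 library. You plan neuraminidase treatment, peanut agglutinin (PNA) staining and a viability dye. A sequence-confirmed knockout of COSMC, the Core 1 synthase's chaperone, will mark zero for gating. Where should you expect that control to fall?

Your zero rests on removing a single support, so any remaining one would raise it. With COSMC as the loosened latch, another chaperone would act like the intact latch or tether. Your gate would then classify cells with a little Core 1 as having none.

Expect the control to fall far below wild type, but possibly above true background. Even complete COSMC knockouts can keep weak staining, probably genuine Core 1 made with help from COSMC2, an inefficient homologue once thought a pseudogene. Please bring a C1GALT1 synthase knockout of the same line, treated identically, plus a no-lectin tube. Set zero with the stained synthase knockout.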